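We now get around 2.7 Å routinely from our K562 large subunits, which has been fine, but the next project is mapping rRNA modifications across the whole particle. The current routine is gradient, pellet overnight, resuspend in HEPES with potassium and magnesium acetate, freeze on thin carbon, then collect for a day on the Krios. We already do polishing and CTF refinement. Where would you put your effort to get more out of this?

I'd put most effort into collecting more good particles from thinner ice at a finer pixel size, aiming for 2.0 to 2.2 Å, where methyl groups become much more convincing. First, plot inverse squared resolution against log particle number for subsets of your existing data. A continuing rise tells you what extra time would buy, while a plateau points to sampling, optics or heterogeneity.

My order would be as follows.

- Before a long collection, compare the overnight pellet with gentle concentration in sucrose on one split prep. Both pelleting and removing sucrose can cause clumping and peripheral damage in free subunits, even when the core is sharp. Dilute the fractions to about 12% sucrose at your usual salt, concentrate to about 2 µM and dilute tenfold just before plunging. The resulting 1.2% is a starting point, so check contrast. Compare the outer rRNA at equal particle numbers, filtered to about 6 Å, and keep the pellet if the maps look alike.
- Screen for the thinnest ice that keeps subunits intact, on carbon no thicker than about 2 nm over gold supports. Graphene gives less background if you can wet it reliably, while unsupported gold foil is worth trying if you have ample material.
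- Collect for two or three days at 0.65 to 0.8 Å per pixel, 0.5 to 1.5 µm underfocus and about 40 electrons per square ångström. Use counting mode and a 10 eV slit if available, and aim for at least 500,000 good particles.
- Refine the central protuberance, stalks and other peripheral regions with local masks, since whole-particle coverage depends on local resolution. Check that your CTF refinement includes higher-order aberrations, magnification anisotropy and image-shift optics groups, then try Ewald sphere correction.

Plan independent evidence from the start, because even an excellent map will leave gaps. Pseudouridine has essentially the same shape as uridine and is inferred from hydrogen bonding, often to a water. Mobile expansion segments will probably stay unresolved even with sucrose, although most known modifications lie in the conserved core.

Save RNA from the batch you freeze for RiboMeth-seq and HydraPsiSeq or BID-seq, with mass spectrometry for unexpected sites. These also reveal partial modification, which can look like absence in the map.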